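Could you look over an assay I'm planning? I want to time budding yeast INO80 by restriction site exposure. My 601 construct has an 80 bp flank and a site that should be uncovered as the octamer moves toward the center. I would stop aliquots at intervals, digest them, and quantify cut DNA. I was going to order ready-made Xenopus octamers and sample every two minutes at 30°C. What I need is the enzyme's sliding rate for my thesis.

Change the order before you place it. You need yeast H2A, H2B and H3, although the H4 may come from Xenopus. Site exposure reports the same movement that a gel shift does, and yeast INO80 performs that movement slowly on frog histones. The penalty is near fiftyfold at 10°C, and there is still one at 30°C, so your thesis would understate the enzyme's speed.

Here is how I would proceed.

1. Refold octamers with all three yeast proteins and assemble them on your construct. The dimer and H3 benefits multiply, so a partial swap falls well short.
2. Combine 10 nM nucleosomes with 40 nM INO80 at 10°C, and start with 1 mM ATP. At 30°C, sliding would finish long before your first aliquot.
3. Take your earliest samples within seconds. Stop them with excess ADP and competitor DNA, then digest them all identically.
4. Subtract the cutting seen without ATP.
5. Fit the cut fraction against time to a rising exponential, and report that rate constant with its conditions.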